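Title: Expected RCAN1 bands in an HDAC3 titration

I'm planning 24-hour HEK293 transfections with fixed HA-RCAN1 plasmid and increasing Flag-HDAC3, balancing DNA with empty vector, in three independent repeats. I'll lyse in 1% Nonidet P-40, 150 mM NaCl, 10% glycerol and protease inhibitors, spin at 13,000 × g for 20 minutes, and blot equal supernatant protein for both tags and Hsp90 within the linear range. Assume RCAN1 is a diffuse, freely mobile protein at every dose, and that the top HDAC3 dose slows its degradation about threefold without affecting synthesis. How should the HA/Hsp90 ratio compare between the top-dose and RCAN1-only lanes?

The HA/Hsp90 ratio should be higher at the top dose, by up to about threefold.

With synthesis unchanged, steady-state abundance is inversely proportional to the degradation rate constant. How close you get by 24 hours depends on the starting half-life. As rough estimates, a two-hour half-life gives about 2.7-fold, whereas an eight-hour half-life gives about 1.6-fold, because the stabilised protein is still accumulating.

Could the spin remove different amounts of RCAN1 from each sample? That would require an aggregated or anchored pool, and diffuse, freely mobile protein should be extracted similarly at every dose. The supernatant therefore tracks total RCAN1, and your linear-range blot should show the increase.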